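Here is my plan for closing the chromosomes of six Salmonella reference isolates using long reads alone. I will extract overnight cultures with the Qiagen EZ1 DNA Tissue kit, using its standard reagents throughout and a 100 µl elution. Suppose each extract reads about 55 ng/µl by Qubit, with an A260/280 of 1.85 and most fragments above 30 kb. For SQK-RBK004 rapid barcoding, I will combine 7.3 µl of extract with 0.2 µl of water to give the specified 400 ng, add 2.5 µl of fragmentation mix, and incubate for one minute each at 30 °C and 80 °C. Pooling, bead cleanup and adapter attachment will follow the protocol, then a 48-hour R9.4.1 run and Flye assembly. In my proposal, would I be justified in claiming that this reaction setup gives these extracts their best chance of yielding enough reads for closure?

Your arithmetic is right: 7.3 µl at 55 ng/µl supplies about 400 ng. Qubit is selective for double-stranded DNA, so RNA is unlikely to have inflated that figure much. Fragments above 30 kb leave room for transposase cutting while still spanning Salmonella's ribosomal operons. Six genomes of about 5 Mb need only 3 Gb for hundredfold coverage, which a healthy 48-hour run can supply.

That yield depends on the transposase tagging the DNA, and your measurements say little about the liquid in which it must work. Qubit samples a heavily diluted extract and tolerates many contaminants. An A260/280 of 1.85 argues against substantial protein, but is largely insensitive to salts, ethanol and chelators. EZ1 extraction binds DNA to magnetic silica in concentrated chaotropic salt, and some binding or wash solution can reach the eluate. A clean extract and an inhibitory one could give you identical numbers.

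A little carryover might be harmless if you were adding one microlitre. Here the extract makes up 73% of the 10 µl reaction, so whatever accompanies the DNA is barely diluted, and the enzyme has just one minute to act. If it is inhibited, fewer molecules receive the barcoded ends needed for adapter attachment. The pooled library could still contain plenty of long DNA, yet leave pores idle and give too few reads for closure. The protocol's bead cleanup comes after tagging, too late to help, and all six extracts would share the problem.

I cannot tell whether your extracts are inhibitory, and they may work as they are. But you have about 5.5 µg of each, so you can afford a cleanup, and gentle handling should cost little length. Simply using less extract would sacrifice DNA input along with the contaminants.

I would not claim that this setup gives them their best chance. Bead-purify half of each extract before barcoding, elute in about 25 µl of 10 mM Tris at pH 8, and measure it again by Qubit to set the 400 ng input.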